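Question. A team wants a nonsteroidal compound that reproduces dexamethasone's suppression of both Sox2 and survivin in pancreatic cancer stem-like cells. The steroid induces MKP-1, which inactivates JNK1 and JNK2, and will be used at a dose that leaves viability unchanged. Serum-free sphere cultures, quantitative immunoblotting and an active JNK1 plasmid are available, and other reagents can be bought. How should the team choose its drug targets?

Model answer. Protein loss through cell death is the familiar concern, but this dose preserves viability.

More important is that the treatment disables multiple isoforms, whereas the handiest test reinstates only one. If each isoform maintains its own outputs, that test reveals only part of what the family controls.

Active JNK1 is likely to preserve Sox2 and leave survivin suppressed. The team might then pursue a JNK1-selective drug and hunt needlessly for an unrelated survivin regulator. Yet survivin in such cells depends mainly on JNK2, so the steroid probably acts on it through that isoform. The evidence is narrow enough to need confirming locally.

Targets should therefore be chosen by asking how the isoforms share the work. Silence each separately, establish that the other is spared, and measure both proteins on the same blots. Silence MKP-1 during steroid treatment to see whether both responses weaken. Because MKP-1 has other substrates, also ask whether two different pan-JNK inhibitors lower both proteins without steroid. If these tests agree, with Sox2 following JNK1 and survivin following JNK2, check that active JNK2 protects survivin and seek a compound that inhibits both isoforms.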